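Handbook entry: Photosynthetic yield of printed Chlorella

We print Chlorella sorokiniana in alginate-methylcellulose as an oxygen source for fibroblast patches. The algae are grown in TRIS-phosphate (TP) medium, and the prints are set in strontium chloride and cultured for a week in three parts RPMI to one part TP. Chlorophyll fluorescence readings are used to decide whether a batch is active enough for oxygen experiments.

1. Make TP with 0.75 g/L sodium nitrate instead of ammonium chloride, which harms mammalian cells.
2. Crosslink in 70 mM SrCl₂ for ten minutes, then drain.
3. **Immediately submerge each print in TP for five minutes.** This step matters most. Printed algae sent directly into RPMI-based medium can look normal and then die over several days, even when the ingredients seem compatible. Use a timer, because a quick rinse protects them very little.
4. Exchange the TP for the culture blend. Use 100 µg/mL ampicillin, since penicillin/streptomycin can harm algae.
5. On days one, four and seven, calculate Y(II) = (Fm′ − F)/Fm′, where F is steady fluorescence in the light and Fm′ is the maximum during a saturating pulse. Later readings distinguish slow recovery from death.
6. In your first batch, include unsoaked prints and algal prints kept in TP, and check fibroblast viability with and without soaking. The evidence covers one Scenedesmus strain with insulin-secreting cells, and the mechanism is unknown, so our pairing needs its own check.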